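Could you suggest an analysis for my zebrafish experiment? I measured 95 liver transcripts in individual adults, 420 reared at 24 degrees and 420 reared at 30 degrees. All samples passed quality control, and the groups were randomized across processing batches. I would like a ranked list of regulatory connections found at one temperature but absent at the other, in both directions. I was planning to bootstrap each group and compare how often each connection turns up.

The chance of detecting a weak connection rises with the number of observations. When one group is much larger, shared connections can therefore look exclusive to it, and whether to subsample that group depends on the direction of the comparison. You have 420 fish at each temperature, so neither group has that advantage. Go ahead with your plan.

Draw 420 fish with replacement from each group, many times over, and fit a causal graph to every draw with identical settings. PC is a reasonable starting algorithm for 95 transcripts. Let f24 and f30 be the proportions of graphs containing a given connection. Sort by f24 − f30 for the cooler condition and by f30 − f24 for the warmer one. The same fits serve both lists.

To decide where each list ends, simulate plausible network pairs with 420 observations apiece and take the threshold with the best F1. Assess connections both with and without their arrow directions. Treat the scores as priorities for follow-up, since they are not probabilities that a difference is real.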